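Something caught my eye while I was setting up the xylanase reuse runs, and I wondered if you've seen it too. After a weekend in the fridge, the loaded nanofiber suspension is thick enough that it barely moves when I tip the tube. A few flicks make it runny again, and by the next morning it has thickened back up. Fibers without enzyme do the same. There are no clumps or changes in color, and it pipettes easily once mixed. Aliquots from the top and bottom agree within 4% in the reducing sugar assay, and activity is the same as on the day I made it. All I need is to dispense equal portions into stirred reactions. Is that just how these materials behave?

Yes, that is normal for nanofiber suspensions, and it's called thixotropy. At rest the fibers form a weak network, which flicking breaks up and standing restores. Your enzyme-free fibers do it too, activity is unchanged, and top and bottom agree within 4%, so there is nothing to fix.

Just flick until it's runny before dispensing, pipette slowly, and remix if it starts to thicken during a long series. Go ahead with your reuse runs.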